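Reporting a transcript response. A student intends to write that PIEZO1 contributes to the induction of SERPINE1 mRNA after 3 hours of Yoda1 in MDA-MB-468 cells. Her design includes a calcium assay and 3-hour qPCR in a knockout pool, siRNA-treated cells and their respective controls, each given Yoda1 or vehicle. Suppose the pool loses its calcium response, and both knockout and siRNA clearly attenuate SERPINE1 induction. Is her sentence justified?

Evidence that a response depends on a channel applies to the endpoint and time at which it was gathered. Trouble arises when an early reading is made to vouch for a later one. In pooled PIEZO1 knockouts of this line in low serum, for example, Yoda1's calcium signal is absent although its later effects on vimentin and E-cadherin protein are only partly reversed. Such slow effects often disappear in other systems, and laboratories' results differ, which is why each endpoint is checked in the cells at hand.

Here that check is already part of the design. The claim concerns SERPINE1 mRNA at 3 hours, and that is exactly what she compares, against vehicle, with and without PIEZO1 depletion. Two independent ways of reducing the channel both weaken the induction. The calcium assay is not standing in for anything.

Her verb also fits, since "contributes" requires only that part of the response be lost. She needs no null clones to support it. She should show the qPCR data and keep the sentence as written.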